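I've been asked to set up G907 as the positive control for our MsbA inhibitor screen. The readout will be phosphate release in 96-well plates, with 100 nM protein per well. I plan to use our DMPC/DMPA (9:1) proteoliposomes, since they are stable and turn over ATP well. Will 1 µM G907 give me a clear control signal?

That's a tenfold excess, which inhibits MsbA in POPE/POPG (4:1). In our lipids, substantial inhibition takes about 300-fold, so my control could look dead despite healthy protein.

I'll reconstitute in both mixtures and assay each with solvent alone and 1, 10 and 30 µM G907, matching lipid-to-protein ratio, temperature and preincubation time. If neither responds, I'll check the compound and assay. If both respond at a low dose, our liposomes can stay. If POPE/POPG needs far less, as I expect, I'll run the screen in it and take the control dose from that titration.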